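Does a larger excess of reagent always work faster? Lysine hydrochloride, used to stop glutaraldehyde cross-linking, forms its coloured product fastest at a middling concentration. Higher doses are slower, probably because each addition also brings salt. More generally, raising an input raises whatever comes with it, and the drawbacks can overtake the benefit.

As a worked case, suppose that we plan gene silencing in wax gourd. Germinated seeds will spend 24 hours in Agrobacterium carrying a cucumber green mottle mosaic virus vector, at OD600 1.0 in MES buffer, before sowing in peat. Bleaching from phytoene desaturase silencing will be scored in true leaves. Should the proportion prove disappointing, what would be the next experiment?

The vector, like lysine, arrives with something else, in this case a mass of living bacteria. These may stress the seedling or arouse its defences, although neither explanation is proven. A poor score could thus reflect too much inoculum, and reading it as weak delivery would send us in the wrong direction. The match has a limit: a high lysine dose eventually reaches the same endpoint, whereas we cannot count on unsilenced seedlings catching up.

For long seed soaks, the leaf infiltration density of 1.0 can be far too high. Bottle gourd does about four times better at 0.4, with soaking alone. Wax gourd may peak elsewhere, so the next experiment is a dilution series at 0.2, 0.4, 0.6, 0.8 and 1.0. From a stock at 2.0, for example, 10 mL made up to 50 mL gives 0.4. Hold the soak at one day, replicate each batch, and include empty vector at every density. Choose by usable silenced seedlings per seed treated, and postpone vacuum or surfactant until this is settled.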